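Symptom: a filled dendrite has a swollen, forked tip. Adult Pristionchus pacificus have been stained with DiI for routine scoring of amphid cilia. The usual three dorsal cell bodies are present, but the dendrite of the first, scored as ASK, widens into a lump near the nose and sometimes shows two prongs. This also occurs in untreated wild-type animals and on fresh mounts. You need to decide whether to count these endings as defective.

Likely cause: you are looking at a normal ending of the putative ADF. This neuron accepts DiI in P. pacificus, whereas ASI does not. The trio thus mimics the ASK, ADL, ASI row of C. elegans while most likely being ADF, ASK, ADL, and borrowed labels miss on every cell.

Remedy: settle identity before judging shape.

1. Find the axon that stays out of the amphid commissure and branches dorsally and ventrally after entering the nerve ring laterally. It identifies ADL, which should be hindmost.
2. Verify that this is the only member of the trio to take up DiO, then name the other two by working toward the nose.
3. Look for Ppa-odr-7 reporter signal in the first cell and Ppa-odr-3 in the second.
4. Rescore the first ending against wild-type controls. Expect an irregular bulb about 14 µm from the nose tip, bearing two cilia that may lie too close together to resolve.

Limits: the fine anatomy rests on few animals, and ADF is a less secure name than ADL. Recheck axons and markers at other stages.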